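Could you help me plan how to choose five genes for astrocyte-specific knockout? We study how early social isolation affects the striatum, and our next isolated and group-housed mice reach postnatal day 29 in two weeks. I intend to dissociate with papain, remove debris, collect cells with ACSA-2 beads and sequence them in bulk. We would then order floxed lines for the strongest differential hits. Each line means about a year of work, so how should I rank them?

Your ranking depends first on which cells supply the RNA. With that preparation, around a third could be O4-positive oligodendroglia and only about 60% astrocytes. If housing changes those cells or their share of the eluate, you could spend a year deleting a gene in the wrong cell type. Take them out with anti-O4 beads first, aiming for around 85% astrocytes.

1. **Pilot now.** The support for those figures is thin. Divide a spare suspension, deplete one half, and compare recovery and ACSA-2, O4 and viability staining after selection.
2. **Prepare the pools.** Budget about five mice per replicate and an ultra-low-input library. Clear debris and red cells. Work in cold PBS with 0.5% BSA, with incubations at 2–8°C and 10-minute spins at 300 × g. Confirm my volumes, which suit up to ten million cells, against your kit.
3. **Deplete.** Give 10 minutes of Fc block, then 15 minutes with anti-O4 beads at the datasheet dose. Wash, spin and load in 500 µL onto a rinsed MS column on the magnet. Save the flow-through and three 500 µL washes.
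4. **Only then select.** Adding ACSA-2 beads earlier would trap astrocytes on the depletion column. Spin the saved cells and label for 15 minutes with 10 µL beads in 100 µL total. Wash, spin, load in 500 µL onto a new column, wash three times and elute off the magnet in 1 mL. Repeat on another column.
5. **Check both housing groups.** Stain an aliquot, and pellet and lyse the rest. Residual O4 staining well above 5–10% calls for bead titration or another depletion.
6. **Rank and verify.** Order significant genes by effect size and consistency, flagging any that track residual O4 percentage. Myelin genes can still top the list, and this depletion leaves microglia alone. Require clear astrocytic signal by in situ hybridization before buying a line.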